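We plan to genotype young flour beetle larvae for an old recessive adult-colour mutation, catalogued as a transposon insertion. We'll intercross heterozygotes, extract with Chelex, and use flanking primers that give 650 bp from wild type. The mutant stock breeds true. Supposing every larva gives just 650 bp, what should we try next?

Best answer: Your primers test the catalogue's account of the mutation, whereas breeding true establishes only the phenotype. If the described change isn't at that site, mutant DNA can amplify like normal DNA, and you might wrongly conclude that your cross produced no homozygotes.

For your beetles this is only a suspicion, but it can happen in Drosophila. The ebony e^1 allele can give a wild-type-sized product across its annotated exon 2 insertion. Nobody knows why, and reports are mixed, so each stock needs checking. Fly workers can turn to e^11, whose roughly 500 bp deletion shows by ordinary PCR.

Before changing cycling conditions, test visibly mutant adults beside wild type and a water blank. If the mutants give 650 bp, drop the assay, since adding a transposon primer won't remove that band. Choose an allele with a confirmed lesion, or sequence both parental stocks for a tightly linked polymorphism, and validate it on known genotypes.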